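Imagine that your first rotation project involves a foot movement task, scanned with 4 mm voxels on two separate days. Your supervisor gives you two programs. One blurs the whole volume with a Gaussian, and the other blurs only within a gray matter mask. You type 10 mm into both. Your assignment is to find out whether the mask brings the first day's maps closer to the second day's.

Now picture what each program averages. The first gathers a ball of voxels. The second gathers a thin slice through that ball, because that's all the cortex there is. They have the same diameter, but the slice holds far fewer measurements. If blur hurts your score, the mask can win just by doing less, and doing nothing might score better still.

So put doing nothing in the contest. Then give the mask a fair opponent. Fill the subject's grid with white noise of variance one, smooth it, and repeat many times. If a voxel's variance comes out at one tenth, you effectively averaged ten voxels. Take the median of that count over gray matter, and turn down the unmasked Gaussian until it gives the same count as the masked one. Check the residual variance in the real scans too, because neighboring voxels share noise.

Does the mask still win? Then you have grounds to credit anatomy. Do both trail the unsmoothed maps? Then you have only learned which one costs you less agreement.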